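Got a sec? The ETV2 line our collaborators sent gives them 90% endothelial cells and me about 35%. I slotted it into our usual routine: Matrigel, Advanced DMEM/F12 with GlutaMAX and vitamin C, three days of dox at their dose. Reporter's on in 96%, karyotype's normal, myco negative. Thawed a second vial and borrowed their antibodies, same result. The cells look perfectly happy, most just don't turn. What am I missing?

My bet is your base medium. ETV2 can convert only a minority of cells in Advanced DMEM/F12 yet nearly all in plain DMEM/F12. Advanced contains insulin, which lowers conversion, though that may not be the whole reason. Try plain DMEM/F12 for the three days of dox, feeding daily, with no insulin, ITS or B27.

Next I'd suspect missing growth factors or priming. Try 50 ng/mL VEGF-A and 20 to 50 ng/mL FGF2 from the start of dox. Many ETV2 protocols also start with two days of about 6 µM CHIR, because mesoderm can convert more readily. Density comes third, though ETV2 can work well in crowded wells. Seed single cells with ROCK inhibitor overnight, comparing roughly 20,000 to 30,000/cm² with near confluence.

One plate should sort it out. Run both base media alone, with FGF2, with VEGF, with both, and with both after CHIR, each at two densities. Alongside, follow your collaborators' exact protocol, ideally with a tube of their complete medium. Read CD31 and CD144 on days three and five, as CD31 can lag. Ask which base they use, when they score their 90%, and whether it's after replating, which can enrich for endothelial cells. Replate a spare well on day two, too, though ETV2 may not need it.

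If only their protocol works, adopt it whole, coating and maintenance medium included. If even that fails, stain for ETV2 itself at 24 hours and titrate fresh dox, because a positive reporter doesn't guarantee enough protein. Meanwhile, CD144 beads will get you usable cells from your 35%.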